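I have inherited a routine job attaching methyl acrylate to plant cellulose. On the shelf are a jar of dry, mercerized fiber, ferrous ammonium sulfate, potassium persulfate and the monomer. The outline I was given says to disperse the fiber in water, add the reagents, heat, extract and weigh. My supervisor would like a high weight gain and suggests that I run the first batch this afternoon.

What matters is that the fiber has been dried. Its pores have probably closed, so reacting it today could give almost no graft. I will stir 0.5 g slowly in 100 mL of water for 24 hours at room temperature, then graft in that water with equimolar iron and persulfate. Air should be fine in a flask with a condenser in the hood, so swelling comes before any worry about oxygen. Support for this is limited to one fiber, so I will compare soaked and unsoaked replicates, lengthening the soak until grafting levels off.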